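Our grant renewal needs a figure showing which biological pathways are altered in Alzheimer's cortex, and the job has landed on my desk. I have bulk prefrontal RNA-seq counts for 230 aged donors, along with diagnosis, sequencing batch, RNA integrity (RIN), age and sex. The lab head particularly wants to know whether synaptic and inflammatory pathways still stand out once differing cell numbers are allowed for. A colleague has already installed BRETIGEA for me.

Enrichment inherits whatever went into the gene ranking, so the choice of cell covariates comes first. It is tempting to take all six that BRETIGEA offers. However, its oligodendrocyte progenitor (OPC) markers share so little signal in aged cortex that different selections give different estimates. I will leave OPCs out unless these samples show otherwise.

1. I will measure agreement among each type's top 100 markers as their median pairwise Pearson correlation. I anticipate around 0.1 for OPCs and 0.4–0.8 elsewhere, although neither figure is a formal threshold. Checking markers against their own score would be circular.

2. I will test stability by sampling 50 of each type's top 500 markers, using 25 of 250 for OPCs. After estimating composition for 100 such samples, I will correlate the results between runs and discard types lacking both agreement and stability.

3. I will compute SVD scores for the remaining types. These do not sum to one, so all can enter the model.

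4. Starting from normalized expression with nothing regressed out, I expect to fit `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`.

5. I will check that cases have somewhat lower neuronal and higher microglial scores, reading these only as relative shifts.

6. I will refit without cell scores. That version tends to overstate neuronal decreases and glial increases while concealing the reverse, which bears directly on both pathways of interest.

7. I will rank genes by the diagnosis t statistic from each model, run enrichment and plot the results side by side.

The harm from keeping an OPC term has not been quantified, so I can add it in a sensitivity run. The caption will describe composition-adjusted tissue changes. Claiming a change within neurons would take further modeling, such as diagnosis-by-abundance interactions on linear-scale expression, and independent replication, which such findings often fail.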